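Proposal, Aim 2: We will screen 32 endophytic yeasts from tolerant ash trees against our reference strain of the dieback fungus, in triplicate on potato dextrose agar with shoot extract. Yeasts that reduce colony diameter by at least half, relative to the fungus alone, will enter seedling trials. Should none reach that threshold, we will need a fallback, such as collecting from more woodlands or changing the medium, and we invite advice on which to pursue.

Review: Both fallbacks assume that a candidate which permits growth has done little harm. An endpoint based on size favours effects that act early, however fleeting, and can overlook those that arrive after growth has occurred, however final.

Yeasts can kill this fungus while reducing its diameter by only about a third, perhaps by lysing mycelium that has already formed. Such isolates would all fail your threshold. You could declare the collection useless with several killers in it, then spend a season gathering more to reject on the same grounds.

The next thing to try is the same collection, selected on regrowth as well as inhibition. Better still, build this in now, while the plates will be available. After measuring diameters, take an equal plug of remaining mycelium from a fixed position on every plate, avoiding the yeast, and give it about two weeks on fresh medium. Report its outgrowth as a percentage of the pathogen-only value. Zero suggests killing, provided that no yeast has come across with it.

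Add at least one more pathogen strain, because your reference may survive yeasts that kill others. Replace the fixed threshold with a baseline from a non-antagonistic isolate, which will itself restrict growth somewhat. Then send to the seedlings those yeasts that prevent most or all regrowth of either strain and exceed that baseline against the other, accompanied by your best reversible inhibitors.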